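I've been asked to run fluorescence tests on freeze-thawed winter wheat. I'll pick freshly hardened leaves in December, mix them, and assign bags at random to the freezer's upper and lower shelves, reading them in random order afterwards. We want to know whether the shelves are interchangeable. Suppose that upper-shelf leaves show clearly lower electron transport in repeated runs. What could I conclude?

These leaves have had little winter, and a fixed test doesn't wipe out what came before. Yeast held longer in slow culture likewise copes worse with later near-starvation, for reasons unknown. If I were ranking accessions for survival, December leaves would be weak predictors, and I'd want undamaged ones from late winter.

But to mislead me here, history would have to differ between the groups. Both come at random from one mixed batch. Limited frost exposure might change the size of the gap, but can't favour a shelf consistently.

I could conclude that the shelves aren't interchangeable. I'll sample in December as planned and compare shelf means within each run.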